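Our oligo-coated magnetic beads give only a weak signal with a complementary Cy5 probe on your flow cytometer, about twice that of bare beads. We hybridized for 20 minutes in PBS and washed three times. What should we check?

My best bet is too little accessible oligo on the beads, although magnetic bead autofluorescence can make reasonable labelling look weak. Run bare and coated beads with and without probe, plus coated beads with a noncomplementary Cy5 probe, and compare singlet medians.

1. Check loading by attaching a fluorescent version of the oligo. If that is dim too, use fresh reagents and remove competitors, such as free biotin for streptavidin beads or Tris for amine coupling. If it is bright, hybridization is the problem.

2. Strengthen hybridization, especially for probes under about 15 bases, which can wash off in PBS. Try 0.5 to 1 µM probe with about 100,000 beads for an hour in buffer containing 0.5 M NaCl and 0.05% Tween 20. Wash once in cold buffer and read promptly. Comparing one wash with three will reveal losses.

3. Look at the background. If bare beads brighten with probe, block with 0.1 to 1% BSA. If they are already bright without it, compare background-subtracted signals rather than ratios.

4. Confirm red laser excitation and detection near 670 nm using a bright Cy5 or APC control bead.

If loading is good but binding stays weak, verify that the probe is the reverse complement, then add a 10 to 20 base spacer to lift the oligo off the surface. If your oligo is hybridized to a biotinylated linker on streptavidin beads, accessible sites may be far fewer than the nominal capacity suggests. Estimate bound probes per bead with fluorescence calibration beads, and try covalent attachment if you need more.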